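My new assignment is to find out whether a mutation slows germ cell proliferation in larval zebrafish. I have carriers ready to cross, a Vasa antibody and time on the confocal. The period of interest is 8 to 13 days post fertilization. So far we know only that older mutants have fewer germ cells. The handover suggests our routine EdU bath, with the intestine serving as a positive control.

I should use phospho-histone H3 (pHH3) for the germ cells and keep EdU for the soma. A bath can leave an expanding germline entirely unlabeled, perhaps through poor incorporation, so a glowing intestine would give me false confidence.

Detection and scoring will matter most. I will incubate fixed, permeabilized, blocked larvae with anti-pHH3 and anti-Vasa, then reveal pHH3 using an HRP secondary and fluorescent tyramide. Spare wild types and a no-primary control will let me settle the conditions first. In optical sections no more than 5 µm apart, I will count each germ cell once and accept nucleus-wide staining, so that prophase is included.

Each gonad gets a value of 100 × pHH3-positive germ cells / all germ cells. Around day 10, I can expect something like half in wild types, but the value changes steeply with age, so staging must be tight. It may include G2 cells and is only comparative.

Because EdU does not behave alike in every lab, I will check both markers against counts on days 8, 10, 12 and 14. TUNEL will address cell death.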